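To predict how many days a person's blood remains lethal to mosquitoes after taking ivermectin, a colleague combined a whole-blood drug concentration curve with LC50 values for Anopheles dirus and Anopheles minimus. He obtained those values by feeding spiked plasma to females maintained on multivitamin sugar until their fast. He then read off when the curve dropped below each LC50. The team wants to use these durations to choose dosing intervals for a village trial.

The durations should wait until both LC50 values have been remeasured. Ivermectin is less lethal to An. dirus in plasma than in whole blood, so its predicted window is probably too short. The reverse holds for An. minimus, whose window is probably too long. One adjustment cannot repair both, and good control survival offers no reassurance.

The diet adds another error. Vitamins continued up to the fast can raise the An. dirus LC50 by around two thirds, further shortening its window, although An. minimus seems unaffected.

Rear new adults on 5% multivitamin syrup plus 5% sucrose for their first 48 hours, then on 10% sucrose. At 5–7 days old, after 16–20 hours on water, feed them spiked fresh whole blood. Hold engorged females on 10% sucrose for ten days, fit each species with a baseline mortality term, and recalculate the crossing times.

The short vitamin course appears to aid survival with only a small LC50 shift, but support is thin. Run a sucrose-only group alongside and see whether the predicted windows agree.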